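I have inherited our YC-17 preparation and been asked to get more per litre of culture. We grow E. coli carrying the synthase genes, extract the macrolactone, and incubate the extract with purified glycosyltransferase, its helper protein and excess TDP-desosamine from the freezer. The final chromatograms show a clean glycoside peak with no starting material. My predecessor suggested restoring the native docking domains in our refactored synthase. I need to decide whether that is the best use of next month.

Could sugar supply matter despite full conversion? It can when one cell makes both parts, because adding the sugar pathway may sharply depress polyketide output without leaving aglycone behind. I would then compare molar output against a strain lacking the sugar genes and, if it fell far short, delete the competing TDP-sugar pathways. But our sugar goes on in a tube, after harvest. Our producer already is the aglycone-only strain, and the enzyme converts everything we give it. I will restore the docking domains and compare final titres from three cultures of each version.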